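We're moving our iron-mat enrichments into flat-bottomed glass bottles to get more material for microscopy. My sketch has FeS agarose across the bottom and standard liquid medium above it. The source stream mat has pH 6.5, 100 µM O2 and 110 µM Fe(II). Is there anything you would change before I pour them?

Change the floor. In bottles, as in tubes, cells will sink with their oxides, and on FeS they get almost no oxygen. Pour plain agarose first, then tilt each bottle and set the FeS on one side, leaving a bare shelf. Replace the standard medium with liquid matched to your stream's major ions, and start with air above it. Measure O2 and Fe(II) at the shelf in sterile bottles, adjusting plug size or liquid depth toward your mat's values. That check matters because tube proportions may not carry over to bottles.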